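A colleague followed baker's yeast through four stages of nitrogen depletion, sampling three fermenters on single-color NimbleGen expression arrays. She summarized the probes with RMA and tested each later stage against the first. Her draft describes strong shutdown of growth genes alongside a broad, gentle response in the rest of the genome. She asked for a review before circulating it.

The broad response is not yet established. A largely one-way shutdown is the kind of setting in which RMA may leave intensity-dependent bias. With tight replicates, that bias can produce most of the small significant changes.

For every contrast, she should graph log2 difference against mean log2 intensity and see whether the hits ride along a bend.

If so, she should choose one rank-invariant set for the whole time course. After excluding controls, she ranks genes within arrays and eliminates those with the greatest rank variance across all samples, in four equal installments with re-ranking, keeping 5,000. A gene's reference r is the mean of its middle half of values. For each array x, she fits lowess, span 0.25, to x − r versus (x + r)/2 on the retained genes, then subtracts the interpolated fit everywhere.

Yeast has only about 6,000 genes, so 5,000 may include real responders. She should also try 2,000 to 3,000 and compare lists. Those sizes and this platform go beyond the Affymetrix evidence, so she must verify smooth curves, flattened plots and reduced replicate variance.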